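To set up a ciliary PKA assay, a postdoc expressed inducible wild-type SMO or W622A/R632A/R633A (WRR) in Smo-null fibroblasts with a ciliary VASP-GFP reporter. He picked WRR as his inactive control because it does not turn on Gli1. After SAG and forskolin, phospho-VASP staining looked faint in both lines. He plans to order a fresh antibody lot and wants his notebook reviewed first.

Change the controls before changing the antibody. WRR can lower ciliary phospho-VASP while failing to drive transcription, so two faint lines are what a working assay would be expected to give. Nothing on these slides was likely to be bright.

Repeat with four lines: null, wild type, WRR and A635S. The null sets the unsuppressed level. A635S places a serine where PKA could phosphorylate the pseudosubstrate, and it should suppress less than wild type, though it may stay below the null.

Give 100 nM SAG for 24 hours and then 100 nM forskolin for 15 minutes. Adjust forskolin to an intermediate response and confirm that H89 blocks it. Score background-corrected phospho-VASP over background-corrected GFP in cilia, verify similar ciliary SMO levels among the expressing lines, and measure Gli1 mRNA in sister wells. Suspect the staining if even stimulated null cells stay faint.

If WRR remains low in both assays, report both findings. Not every lab sees the same behavior, and these four lines will show whether it holds in his cells.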